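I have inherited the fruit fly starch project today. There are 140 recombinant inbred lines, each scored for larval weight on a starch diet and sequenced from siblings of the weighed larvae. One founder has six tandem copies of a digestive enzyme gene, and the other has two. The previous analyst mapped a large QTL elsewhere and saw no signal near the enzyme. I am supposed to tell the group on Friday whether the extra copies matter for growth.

What did that scan actually compare? It sorted lines by which founder supplied the flanking DNA. I cannot assume those groups still carry six copies and two, because an array can change length without altering any nearby marker. If the groups now average four and two, half the contrast is gone, and I would need about four times as many lines for the same power.

I do not know whether this particular array is unstable, but the reads can tell me. My first job is to estimate copies in every weighed line. I will align to a reference containing one repeat unit, remove duplicates, and divide its mean depth by that of the unique flanks.

Then I will tabulate counts against the large QTL and model weight using copies, QTL allele and their interaction. I want separate slopes and confidence intervals, since one background could mask the response. Refitting within the six-copy founder's haplotype will help distinguish dosage from neighboring variants.

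If the counts are not ready by Friday, I can say only that we detected no haplotype effect.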